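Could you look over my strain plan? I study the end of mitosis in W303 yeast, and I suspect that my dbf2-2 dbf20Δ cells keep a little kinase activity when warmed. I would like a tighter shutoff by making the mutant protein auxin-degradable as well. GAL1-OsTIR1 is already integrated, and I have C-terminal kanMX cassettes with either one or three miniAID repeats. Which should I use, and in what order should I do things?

Most people would transform with the triple tag and fall back on the single repeat if nothing grew. Both kill this strain, even on glucose without auxin, because its only Dbf2-type kinase is too feeble to tolerate either fusion. Change the background first.

1. Bring in CDC14-TAB6-1 by crossing or integration, and sequence it. Dbf2 helps free Cdc14 from the nucleolus, and this dominant allele eases that release enough to keep tagged cells growing.
2. Add the three-repeat cassette, selecting on YPD with G418 at 25°C. Verify that recombination preserved the temperature-sensitive mutations.
3. Spot clones beside their untagged parent at 30°C on YPD and on 2% raffinose, 1% galactose plates with and without 0.1–0.25 mM indoleacetic acid. Tagged clones should stop proliferating only with both inducers.
4. Freeze independent isolates, noting whether wild-type CDC14 remains.
5. Time the depletion by western blot, and pilot heat plus degradation separately.

Keep the bypass in all controls. Depleted cells may still rebud, so follow budding, DNA content and lysis instead of assuming a uniform arrest.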